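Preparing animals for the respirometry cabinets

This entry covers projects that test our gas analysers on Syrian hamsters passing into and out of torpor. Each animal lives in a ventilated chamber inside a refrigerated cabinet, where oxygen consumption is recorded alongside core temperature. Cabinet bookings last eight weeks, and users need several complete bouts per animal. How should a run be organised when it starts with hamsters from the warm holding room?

1. Pilot food restriction if underfeeding is acceptable. Cold and short days alone take about three months, whereas this schedule takes about one.
2. Acclimate for three weeks at 5 °C with 8 hours of light, then maintain both.
3. Choose 115–135 g animals, since those above 140 g often hibernate abnormally.
4. Feed 10 g, then 5 g, then 3 g daily, beside freely fed, weight-matched controls to test restriction's contribution.
5. Set warming and refeeding criteria beforehand, because failed arousal can kill.
6. Adopt the schedule if animals enter early and keep rewarming, since entry doesn't guarantee cycling.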